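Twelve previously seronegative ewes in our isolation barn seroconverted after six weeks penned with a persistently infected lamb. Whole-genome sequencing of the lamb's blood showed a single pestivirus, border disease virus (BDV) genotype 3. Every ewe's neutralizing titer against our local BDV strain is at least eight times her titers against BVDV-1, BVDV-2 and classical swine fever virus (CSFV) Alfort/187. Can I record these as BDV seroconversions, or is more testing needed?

Yes, record them as BDV seroconversions. A BDV lead can mislead when the infecting virus is unknown and only genotype 1 represents CSFV, because antibodies to a CSFV-related ovine pestivirus may react weakly with that genotype and strongly with genotype 2. Your ewes, however, seroconverted in isolation beside a source whose virus has been sequenced as BDV, so extra CSFV strains are unnecessary. Apply the usual rule by dividing each BDV titer by the next highest species' titer. All your ratios exceed four, so report them together with the lamb's sequence identification.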